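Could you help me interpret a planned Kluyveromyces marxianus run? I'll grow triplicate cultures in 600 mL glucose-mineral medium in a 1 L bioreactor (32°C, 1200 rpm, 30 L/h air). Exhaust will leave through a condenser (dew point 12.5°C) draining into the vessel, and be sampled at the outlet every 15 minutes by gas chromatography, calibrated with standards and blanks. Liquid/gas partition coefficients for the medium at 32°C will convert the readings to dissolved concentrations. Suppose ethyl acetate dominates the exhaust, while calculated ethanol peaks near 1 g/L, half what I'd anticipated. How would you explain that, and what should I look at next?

Ethyl acetate can dominate the exhaust without dominating the culture. Its liquid/gas partition coefficient at 32°C is roughly 100, against 3,000 for ethanol, so your aeration strips them at about 0.5 and 0.02 per hour. Little ethanol is lost that way, although the yeast can oxidise it or convert it to ester.

The vapour must then pass the condenser. Cooling saturated exhaust to 12.5°C yields roughly 0.75 mL of water per hour. That sounds negligible, but ethanol's partition coefficient in water this cold is around 12,000, so the condensate holds as much ethanol as 9 L of gas, against 30 L passing through. At equilibrium, about a quarter of the ethanol vapour drains back unmeasured, compared with around 1% of the ester. This barely changes the culture, but your conversion treats the depleted gas as reactor headspace. Standards introduced at the chromatograph won't reveal the error.

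Your calculated 1 g/L therefore probably represents about 1.2–1.3 g/L. Hiding a full 2 g/L would require 50% capture, which is more than this condensate should manage. The remaining gap probably reflects respiration and ester formation, since well-aerated K. marxianus ferments relatively little.

First, measure ethanol directly in promptly filtered, sealed broth samples around the peak. Then run sterile medium containing known ethanol through the same setup to obtain a correction, or sample upstream of the condenser through a heated line. Only attribute the shortfall that remains to metabolism, checking dissolved oxygen, iron supply and the carbon balance. The ester readings need essentially no condenser correction.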